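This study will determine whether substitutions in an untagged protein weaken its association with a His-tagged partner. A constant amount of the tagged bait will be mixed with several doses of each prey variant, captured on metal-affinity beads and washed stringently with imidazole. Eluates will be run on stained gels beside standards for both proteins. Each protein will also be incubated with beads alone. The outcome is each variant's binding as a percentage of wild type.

**Planned analysis.** We will subtract prey recovered without bait from prey recovered with bait, then calculate 100 × corrected mutant / corrected wild type at each dose, holding bait input fixed.

Recovered bait will be plotted separately. Binding can help bait survive imidazole washing, so dividing by that band could penalize the strongest binder and understate a defect. We will permit such division only if independent replicates show that bait recovery matches the bait-only control, within random scatter, for every variant and dose. Percentages will be interpreted as semiquantitative.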